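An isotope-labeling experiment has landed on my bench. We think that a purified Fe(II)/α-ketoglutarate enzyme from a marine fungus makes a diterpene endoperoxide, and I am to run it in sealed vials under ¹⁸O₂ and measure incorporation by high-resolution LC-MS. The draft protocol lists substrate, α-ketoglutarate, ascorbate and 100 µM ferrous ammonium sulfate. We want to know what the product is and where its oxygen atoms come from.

Two incorporated labels would not prove that I have an endoperoxide. Excess Fe(II) can rearrange one into an isomer that keeps both labels and weighs exactly the same. I will therefore strike the iron salt from the protocol and use enzyme purified without chelators, counting on its retained metal. Before spending labeled gas, I will run this version in air beside a supplemented vial, stopping both without acid. If supplementation moves the product mass to a different retention time, that peak is suspect, and the labeling vials get no extra iron.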